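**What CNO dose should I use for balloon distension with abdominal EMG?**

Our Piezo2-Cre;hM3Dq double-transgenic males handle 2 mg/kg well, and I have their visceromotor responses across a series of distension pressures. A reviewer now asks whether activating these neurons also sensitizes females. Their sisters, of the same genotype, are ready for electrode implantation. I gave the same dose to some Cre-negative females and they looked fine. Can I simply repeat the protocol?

**Best answer:** Those sisters carry hM3Dq throughout the Piezo2 lineage, so neither males nor Cre-negative females establish their safety. That dose is lethal to them, and neither reducing it nor going intrathecal has avoided respiratory distress at a useful dose. Start over with Piezo2-Cre-only animals. Deliver retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic muscle, wait two months, and compare EMG before and after 2 mg/kg intraperitoneal CNO, monitoring respiration. Prepare males identically as positive controls, since females may not sensitize. That expectation rests on limited pressure recordings, so check it with your balloon.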